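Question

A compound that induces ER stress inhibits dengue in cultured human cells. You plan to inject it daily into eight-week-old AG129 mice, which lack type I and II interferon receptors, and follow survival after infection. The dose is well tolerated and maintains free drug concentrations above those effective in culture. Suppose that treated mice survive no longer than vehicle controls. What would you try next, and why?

Model answer

Insufficient drug is an unlikely explanation, given the concentrations maintained.

The verdict, however, rests on one special strain. Whatever else a stock carries contributes to the result, and gets charged to the factor under study. Mice bought to model slow retinal degeneration, for example, can harbor a second mutation that makes the first seem devastating.

Here the error would run toward underestimation. If the compound recruits defenses that AG129 mice cannot mount, a useful candidate could be discarded.

A host-directed antiviral may need interferon signaling even though its known mechanism is ER stress. The evidence for this is thin, so I would test it before deciding. I would compare nontoxic drug concentrations with vehicle in bone marrow-derived macrophages from AG129 and wild-type mice, measuring viral RNA and infectious titer, and confirming that wild-type cells support enough replication to reveal inhibition. Activity in both would make the failure more credible. Activity only in wild-type cells would leave it inconclusive, and call for testing in primary human cells.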